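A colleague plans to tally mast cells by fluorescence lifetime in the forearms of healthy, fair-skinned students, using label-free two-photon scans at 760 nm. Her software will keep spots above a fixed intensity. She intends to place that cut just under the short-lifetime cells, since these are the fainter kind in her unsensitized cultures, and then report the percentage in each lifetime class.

The cut is anchored to the wrong class. In living dermis the culture order flips, and presumed mast cells with short lifetimes are roughly 2.5 times brighter. Her rule may therefore discard long-lifetime cells. She should first compare their photon counts in skin with the cut and with background, at matched depth and power. If the faintest clear both comfortably, she can proceed. Otherwise she should try a lower cut, which may or may not recover real mast cells, and count new objects only after checking size, shape, granularity and lifetime.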